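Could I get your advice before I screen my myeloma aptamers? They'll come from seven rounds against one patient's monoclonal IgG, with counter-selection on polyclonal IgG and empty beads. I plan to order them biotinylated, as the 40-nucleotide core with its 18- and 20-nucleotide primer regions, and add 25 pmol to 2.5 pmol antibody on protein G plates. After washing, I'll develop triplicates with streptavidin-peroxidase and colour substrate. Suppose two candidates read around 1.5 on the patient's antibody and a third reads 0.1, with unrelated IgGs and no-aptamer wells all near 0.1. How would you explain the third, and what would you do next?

I first ask what this plate format assumes. It was developed for antibodies, which fold reliably, tolerate labelling and stay bound through washes. An aptamer's fold depends more on its flanking sequence, salts and thermal history. Keeping both primer regions preserves the sequence that was selected, so truncation cannot explain the failure. A terminal biotin could disturb this particular fold or be poorly accessible, but that is the exception, and I would expect refolding in selection buffer to reproduce the active structure.

I also wonder whether the third binds but lets go during washing. That is possible, although a tenfold excess of aptamer, roughly 250 nM in 100 μL, should load a useful binder well, and selection presumably involved washes too. Dissociation fast enough to leave pure background would make it a poor plate reagent anyway. Meanwhile, the two readings of 1.5 show that the antibody is captured and accessible and that detection works.

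My likeliest explanation is that the third is a nonbinder or a very weak binder. Seven rounds commonly leave passengers that amplify efficiently or escape counter-selection, so abundance does not guarantee affinity. I would check its ordered sequence and biotinylation, perhaps retest it once after refolding in selection buffer with the same magnesium concentration, and drop it if it stays at 0.1. I would take the other two forward to affinity titrations, a broader panel of myeloma IgGs and recovery of the patient's antibody from serum.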